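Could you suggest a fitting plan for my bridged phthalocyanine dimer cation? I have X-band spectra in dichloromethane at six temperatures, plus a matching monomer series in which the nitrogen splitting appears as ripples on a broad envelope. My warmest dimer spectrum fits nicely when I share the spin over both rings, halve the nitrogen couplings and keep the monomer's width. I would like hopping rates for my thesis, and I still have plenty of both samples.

The usual nitrogen-only exchange fit treats unresolved proton splittings as fixed broadening, although hopping averages them, so it can fail or overestimate rates. Your nice fit proves neither fast exchange nor negligible protons, because proton narrowing can offset exchange broadening.

Measure frozen-solution ¹H ENDOR of both samples and check that they match. Extract the largest isotropic couplings by simulation and exchange them alongside nitrogen. With those protons included and exchange negligible, refit the monomer's residual width at every temperature. Fix it, then fit only the rate. Evidence for the bias is limited, so compare fits without protons.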